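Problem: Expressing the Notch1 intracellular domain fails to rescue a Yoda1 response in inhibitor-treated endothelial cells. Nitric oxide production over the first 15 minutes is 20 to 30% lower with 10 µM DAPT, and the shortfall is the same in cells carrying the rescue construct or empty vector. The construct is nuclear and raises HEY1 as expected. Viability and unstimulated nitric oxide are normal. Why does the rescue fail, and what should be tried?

The rescue most likely fails because DAPT is reducing calcium entry, which the construct wouldn't restore. At 10 µM, DAPT can cut the Yoda1 calcium response by roughly a third, which could account for your shortfall. Fifteen minutes of nitric oxide production mainly reflects activation of existing eNOS, a calcium-dependent enzyme. The HEY1 rise shows that the construct works, and argues against a missing Notch target gene as the explanation.

The calcium effect may vary with cells and timing, so first measure Yoda1-evoked calcium with and without DAPT over your 15 minutes, alongside phospho-Akt and eNOS Ser1177 phosphorylation. Reduced calcium places the defect at Piezo1 or calcium handling, while normal calcium with reduced phosphorylation points to kinase signalling. If calcium falls, a rough check is to lower Yoda1 to match that response and see whether nitric oxide falls similarly.

The other possibilities are a different gamma-secretase substrate or Notch1 signalling at the membrane. Flow-induced Notch1 cleavage lets its transmembrane domain assemble a complex with VE-cadherin, LAR and Trio, supporting barrier function without transcription. Your construct lacks that domain, although a link from this complex to nitric oxide is a hypothesis.

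I'd next cross NOTCH1 knockdown with DAPT, and include a chemically distinct inhibitor, such as 1 µM L-685,458, and the ADAM10 inhibitor GI254023X at 5 µM, which appears to spare calcium entry. Check calcium with each. If knockdown lowers the response with calcium intact and DAPT adds nothing further, Notch1 is implicated. If both gamma-secretase inhibitors still work without Notch1, look for another substrate. If only DAPT works despite equal loss of cleaved Notch1 (Val1744), it is probably off target. Titrating DAPT from 0.1 to 10 µM will show whether the two effects track together.

If Notch1 is implicated, compare rescue by its transmembrane domain, the intracellular domain and empty vector, each with and without DAPT. Check that the transmembrane construct reaches the junctions. Full-length Notch1 is a poor rescue here because DAPT still blocks its cleavage.

For an effect this size, use at least four independent, paired experiments with matched DMSO, and include L-NAME to establish how much of the signal really comes from nitric oxide synthase.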